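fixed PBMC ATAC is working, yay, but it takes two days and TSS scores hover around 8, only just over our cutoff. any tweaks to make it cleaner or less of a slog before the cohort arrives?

I'd start with dead cells and granulocytes, since both add background in PBMC ATAC and are hard to deal with after fixation. Without seeing your protocol, I'd try these changes in this order:

- Clean up before fixing. Aim for over 90% viability, using magnetic dead cell removal if needed. For thawed cells, treat with DNase I at about 200 U/mL for 30 minutes at 37 °C in a buffer containing magnesium and calcium, then wash thoroughly. Deplete with CD15 beads if granulocytes exceed a few percent.
- Fix lightly. If you use 1% formaldehyde, compare it with 0.1% for 5 minutes at room temperature, using methanol-free stock and quenching with 125 mM glycine.
- Use Omni-ATAC conditions. Lyse 50,000 cells for 3 minutes on ice with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin, wash with Tween alone, and tagment for 30 minutes. Spinning in a swinging-bucket rotor helps you keep the pellet.
- If you fix at 1%, try tagmenting at 55 °C instead of 37 °C. This can raise TSS enrichment in fixed nuclei, at the cost of more mitochondrial reads and slightly less enhancer coverage. The gain is uncertain in PBMCs or with lighter fixation. Keep unfixed nuclei at 37 °C, since heat lowers their score.
- Shorten the reversal. If an overnight incubation is what costs you the second day, try 1 to 2 hours at 65 °C with proteinase K and SDS, then purify before PCR. This is likeliest to work with light fixation, so check that yield and complexity hold up.

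To choose, split one donor's cells into your current protocol at both temperatures, light fixation with overnight reversal, light fixation with short reversal, and an unfixed control. Run duplicates, sequence about 5 million pairs each, and compare TSS enrichment, mitochondrial fraction and FRiP against pooled peaks. If unfixed also scores around 8, work on cell quality and lysis, and check your TSS annotation, since scores depend on it. If unfixed is much better, tune fixation and tagmentation temperature.

Should the short reversal disappoint, keep the overnight step and save effort with strip tubes, a multichannel and bead cleanups. Purified DNA can wait at -20 °C for batched PCR. Then lock the protocol, including temperature, balance study groups across batches, and include an aliquot of one reference donor in each.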